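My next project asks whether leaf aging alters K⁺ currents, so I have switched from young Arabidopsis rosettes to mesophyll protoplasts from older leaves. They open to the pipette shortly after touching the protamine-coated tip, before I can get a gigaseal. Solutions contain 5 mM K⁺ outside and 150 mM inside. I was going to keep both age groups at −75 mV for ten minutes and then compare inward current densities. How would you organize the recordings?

A quick comparison on that schedule could report failing cells as cells with large K⁺ currents. When these protoplasts open ahead of a gigaseal, a negative hold often causes inward current to build until the cell dies. Your apparent age effect might then reflect which group deteriorates faster.

For both ages, dial in 0 mV before touching the cell. Leave it there while the current diminishes and becomes steady, normally within ten minutes, and distrust any cell whose inward current keeps climbing. Assess access and input resistance with small steps. Then deliver one-second pulses from +120 to −160 mV at 20 mV spacing, with 20–30 seconds back at zero each time.

K⁺ channels remain open at this hold, so skip ordinary leak subtraction. Follow each pulse with a 30 ms ramp from +70 to −70 mV, check its linearity, and compare slope per membrane area at junction-corrected step voltages.

This practice comes from just one laboratory and may not carry over to aging leaves, so check drift and survival on some practice cells first.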